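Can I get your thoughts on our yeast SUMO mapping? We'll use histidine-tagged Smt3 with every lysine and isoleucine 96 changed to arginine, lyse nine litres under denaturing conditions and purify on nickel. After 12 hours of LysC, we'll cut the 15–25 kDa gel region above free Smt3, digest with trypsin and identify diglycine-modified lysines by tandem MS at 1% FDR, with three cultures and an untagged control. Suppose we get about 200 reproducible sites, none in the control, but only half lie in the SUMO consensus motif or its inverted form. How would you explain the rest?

The natural reading is that the other half are real SUMO sites outside the consensus. The motif helps Ubc9 recognise a lysine, but E3 ligases such as Siz1 and Siz2, or SUMO-interacting motifs in the substrate, can position other accessible lysines for modification. PCNA K164 is a familiar yeast example.

The alternative is that some diglycine comes from ubiquitin or Rub1, the yeast Nedd8. Your untagged control would not exclude this alone, since SUMOylated proteins can also carry ubiquitin. However, those remnants would have to reach your gel slice. LysC leaves lysine-free Smt3 intact, attached to a short substrate peptide, whereas it cuts ubiquitin, Rub1 and their substrates into pieces that mostly run far below 15 kDa. After denaturing purification and 12 hours of digestion, carryover could hardly supply 100 reproducible sites. A 1% FDR likewise accounts for only about two.

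I would therefore report them as non-consensus SUMO acceptor sites. Finding about half outside the motif is unsurprising in a survey of this depth.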